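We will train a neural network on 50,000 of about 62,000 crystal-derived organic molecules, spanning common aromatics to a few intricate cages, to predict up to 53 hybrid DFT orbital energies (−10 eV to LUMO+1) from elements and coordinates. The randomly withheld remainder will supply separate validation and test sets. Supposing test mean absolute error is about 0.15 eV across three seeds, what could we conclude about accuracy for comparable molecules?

Let's draw the three boxes: 50,000 molecules for fitting, and about 12,000 divided between validation and testing. Because we split at random and make our choices on validation data, the test box gives us thousands of unseen molecules from the same population. That is the right sample for a question about comparable molecules.

We might worry that the intricate cages fit badly and pull the network away from ordinary chemistry. To matter, a few structures would have to dominate the gradients from tens of thousands, which is unlikely unless their errors are enormous. More decisively, any damage they did is already included in the test error. Removing them might improve the model slightly, but their presence cannot make the 0.15 eV falsely reassuring. As a rough illustration, even if 0.5% of test energies were wrong by 2 eV, they would contribute only 0.01 eV to the mean. The same arithmetic tells us that the mean says little about the cages themselves.

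We could also ask whether close chemical relatives fall on both sides of the split. Some will, and that would matter if we claimed accuracy on new scaffolds. For molecules drawn from similar crystal collections, having relatives in the training set is part of the intended use. Exact duplicates would need to be plentiful to shift the result much, and nothing here suggests that they are.

So we can conclude that the network reproduces these hybrid DFT orbital energies with a mean absolute error of about 0.15 eV for comparable molecules, with the same elements and similarly prepared geometries, and that this does not hinge on a lucky seed. The figure averages over molecules and levels from −10 eV to LUMO+1, so we would read off HOMO or LUMO errors separately if we needed those, and we would quote it as agreement with the DFT reference.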